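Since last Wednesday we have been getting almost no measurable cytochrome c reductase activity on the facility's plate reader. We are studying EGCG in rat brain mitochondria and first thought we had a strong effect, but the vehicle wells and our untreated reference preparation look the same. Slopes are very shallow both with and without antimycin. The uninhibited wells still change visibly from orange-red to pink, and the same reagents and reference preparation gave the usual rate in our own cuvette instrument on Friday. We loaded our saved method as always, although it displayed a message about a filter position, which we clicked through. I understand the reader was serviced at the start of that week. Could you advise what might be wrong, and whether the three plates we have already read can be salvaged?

The reader is most likely measuring at the wrong wavelength because a filter was moved or replaced during the service. Your color change and cuvette result show that the chemistry works. The reduced cytochrome c peak at 550 nm is so narrow that a 540 or 560 nm filter sees very little change.

Ask the facility to check the warning and confirm that the physical filter positions match the software's list. Then reselect 550 nm in a new method, since the saved one may still call the old slot. Use a bandwidth of 10 nm or less, ideally 5 or less.

To confirm the fix, read 200 µL of 50 µM cytochrome c with and without a few grains of dithionite. Expect a difference of roughly 0.5 with narrow optics, and somewhat less with a 10 nm filter. Then run your reference preparation with and without antimycin. If the dithionite test passes but slopes stay shallow, check for an added delay or longer read interval that misses the early reaction. If the right filter is unavailable, use a monochromator reader or your cuvette instrument.

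Plan on repeating the three plates. Rereading won't help because the reactions have finished, but export the raw files and find out which filter was actually used. If it was close enough to leave clean slopes, with the reference clearly above its antimycin wells, you could express results as a percentage of vehicle on the same plate and treat them as preliminary. With vehicle wells almost flat, that is unlikely, and these plates are no evidence of EGCG inhibition.

For the repeat, use fresh aliquots and include wells without mitochondria, as well as antimycin wells, at every EGCG dose. EGCG reduces cytochrome c directly, so make it fresh, add cytochrome c just before starting, and fit the earliest linear portion. Plot the total and antimycin rates beside their difference at each dose. If the difference falls only because the antimycin rate rises, EGCG may be competing for the enzyme's substrates, so check oxygen consumption before calling it inhibition. Ask the facility to alert anyone else who has used that filter since the service.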